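A scalpel can leave only a leg of a scabies mite in a skin scraping. Readers whose checklist names mites, eggs and faecal pellets may dismiss such pieces as debris, so infested patients are recorded as negative even after a complete scan.

Similarly, one antibody against the enzyme PTEN barely detects a particular oxidised form, probably because its binding site is masked. That form fades from the blot, and oxidation is underestimated. Both methods recognise only some versions of their target.

Exercise.

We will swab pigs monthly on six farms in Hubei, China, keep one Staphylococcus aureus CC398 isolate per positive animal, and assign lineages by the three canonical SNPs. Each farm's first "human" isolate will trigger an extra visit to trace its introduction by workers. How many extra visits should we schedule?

Solution. The trigger depends on a narrow test, which will omit any version lacking its feature. The classic Western livestock lineage is the intact mite or the visible protein, and other animal lineages are the overlooked forms. Every farm might therefore trigger a visit without any recent introduction.

China has its own animal-adapted clade, including pig MRSA, that types as "human". Place the first month's isolates in a core-genome tree with regional animal, worker and patient genomes and international references. Support membership of that clade with missing immune evasion genes and tet(L) rather than tet(M). Schedule tracing only for pig isolates that fall in human-associated clades.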